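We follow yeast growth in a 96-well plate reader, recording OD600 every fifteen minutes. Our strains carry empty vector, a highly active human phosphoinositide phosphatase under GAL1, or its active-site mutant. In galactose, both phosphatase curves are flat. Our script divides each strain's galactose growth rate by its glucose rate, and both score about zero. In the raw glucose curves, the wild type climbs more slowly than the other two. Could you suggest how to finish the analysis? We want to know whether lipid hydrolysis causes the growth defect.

Glucose wells are low-expression cultures, because GAL1 repression is incomplete, and a small amount of an efficient enzyme can turn over a lot of lipid. Your script therefore puts the likely signal in the denominator. In galactose, expression is so much higher that a barely active mutant may also halt growth, and two flat curves cannot be ranked.

1. Start from several new transformants per construct, recording any shortage of wild-type colonies. Preculture in selective glucose. Raffinose eases repression and may let suppressors take over.
2. Wash the cells and inoculate selective glucose and galactose media at one measured density, such as an OD600 of 0.05. Grow them at 30°C with shaking. Use those densities and the independent clones as your assurance of equal input.
3. Drop the galactose-to-glucose ratio. Fit the slope of ln(blank-corrected OD600) against time during exponential growth, then calculate relative growth as the construct's slope divided by the vector's slope in the same sugar.
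4. Examine glucose first. A mutant near 1 with a wild type reproducibly below it supports a role for hydrolysis, and the flat galactose curves do not overturn that.
5. If both prove normal in glucose, look to galactose. If both are still flat there, the assay is saturated, so test intermediate levels with a titratable promoter. If both struggle in glucose, lower the copy number or promoter strength.
6. Induce briefly and verify that the mutant protein accumulates. Then measure its activity in vitro, or disable a second catalytic residue. If that restores growth in galactose without lowering protein levels, residual hydrolysis is the likely cause.

Support for this pattern is qualitative and comes from other enzymes on agar, with leak and residual activity inferred. Your mutant might also harm cells noncatalytically when overproduced, so complete the last step before explaining its flat curve.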